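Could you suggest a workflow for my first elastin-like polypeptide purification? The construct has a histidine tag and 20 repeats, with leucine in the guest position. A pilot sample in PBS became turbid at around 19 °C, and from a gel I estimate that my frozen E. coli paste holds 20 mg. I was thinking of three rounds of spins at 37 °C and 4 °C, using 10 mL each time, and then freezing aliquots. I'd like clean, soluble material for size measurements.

Most people would rock each warm pellet in cold PBS and go straight to the next spin. That suits long ELPs, but a short leucine chain may remain aggregated even at 4 °C, far below where it turned turbid. The risk rises above roughly 0.4 mg/mL, and you would be at 2 mg/mL. Each cold spin could send product into the waste.

Your two essential changes are to cut warm time and to sonicate before spinning cold. Here is the order I would follow.

1. Use the tag. Metal-affinity purification from an 8 M urea lysate can leave you needing just one round.
2. Heat no longer than it takes to aggregate the protein, centrifuge without delay, and move the pellet directly onto ice. Even room temperature can be too warm for your construct.
3. Use more than 50 mL for your 20 mg throughout cycling if you can, and make sure the resuspension buffer is ice-cold. Don't count on dilution to reverse precipitation afterward.
4. Give the suspension 30 minutes in a bath sonicator on ice, adding ice as needed. Stubborn pellets may need extra time.
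5. Put an unspun sample in a prechilled cuvette for dynamic light scattering at 5 °C. You want sizes below about 10 nm, as aggregates run to hundreds of nanometers or beyond. Impurities scatter too, so if the sample is crude, spin a little and see on a gel whether your band is in the supernatant or pellet.
6. If it hasn't dissolved, add cold PBS and repeat the sonication. Then do the full cold spin.
7. Sonicate concentrated aliquots on ice again after thawing.

I can't promise a yield, since this advice comes from experience with related constructs and other labs report mixed outcomes. Try a small portion and check its recovery, certainly before going above 1 mg/mL.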